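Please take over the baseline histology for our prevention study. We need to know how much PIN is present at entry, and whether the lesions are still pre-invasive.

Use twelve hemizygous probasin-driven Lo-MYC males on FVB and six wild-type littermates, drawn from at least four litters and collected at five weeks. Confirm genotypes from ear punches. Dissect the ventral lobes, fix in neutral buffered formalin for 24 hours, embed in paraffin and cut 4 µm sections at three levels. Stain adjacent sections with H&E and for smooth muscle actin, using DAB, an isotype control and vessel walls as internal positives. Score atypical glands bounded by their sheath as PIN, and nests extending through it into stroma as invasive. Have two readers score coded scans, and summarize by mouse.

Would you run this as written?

Three clocks matter at five weeks: transgene expression, lesion growth and maturation of the muscle sheath. Probasin-driven expression begins in roughly the first few weeks and strengthens as androgens rise. In Lo-MYC ventral prostate, we expect early PIN at around a month, whereas invasion takes many months. We are therefore sampling near onset, and lesions may be patchy. That is acceptable, because even a low burden is the entry value we need.

The sheath could mislead us if it had not yet formed, since immature glands might then appear to have breached it. However, periductal smooth muscle differentiates largely during the first two to three weeks, alongside most ductal branching, so it should be stainable by five. The ventral sheath is naturally thin and can look interrupted, but our rule requires a nest extending into stroma, so a staining gap alone does not qualify. Six wild-type littermates show us normal gaps and tangentially cut tips at the same age.

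Now we set tissue size against processing. A young ventral lobe is roughly two or three millimeters across, so formalin penetrates within hours, and a day gives adequate fixation without much risk to actin staining. Vessel walls would reveal a failed stain. If the antibody is a mouse monoclonal, endogenous immunoglobulin could add background, but the isotype control should expose that.

Adjacent 4 µm sections are close compared with glands roughly 100 µm wide, so we can match atypia to its sheath. Three levels use little of the block and should provide dozens of gland profiles or more per mouse. We could miss a tiny invasive focus between levels, but invasion is so unlikely at this age that exhaustive sectioning would add little.

I would run this as written. I am fairly confident that the risks of mistaking immaturity for invasion or seriously misjudging PIN burden are low, and that the summaries by mouse will give us a sound baseline for the ventral prostate at entry.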